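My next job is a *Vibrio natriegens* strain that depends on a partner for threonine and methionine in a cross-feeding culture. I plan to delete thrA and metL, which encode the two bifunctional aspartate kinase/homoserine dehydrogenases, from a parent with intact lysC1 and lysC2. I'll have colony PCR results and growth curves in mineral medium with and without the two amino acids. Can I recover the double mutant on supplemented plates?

Feeding becomes unreliable in this species when a deletion takes away the last active aspartate kinase or Asd. No mutants appear then, even with diaminopimelate (DAP) supplied, on limited evidence from one strain. For such a deletion I would compare fed and complemented parents first.

My strain keeps LysC1 and LysC2, though, so it still makes its own DAP, and a mutant lacking ThrA and MetL does grow when fed. I'll make both deletions as usual, supply threonine and methionine at 0.2 g/L each, and confirm the loci by PCR.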